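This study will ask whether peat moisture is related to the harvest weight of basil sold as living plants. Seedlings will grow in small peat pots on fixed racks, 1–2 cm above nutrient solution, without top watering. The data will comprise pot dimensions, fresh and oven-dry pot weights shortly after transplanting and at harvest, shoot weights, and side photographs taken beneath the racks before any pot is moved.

The primary analysis will be stratified by root connection. As few as three roots clinging together can wick enough solution across this gap to keep peat above 70% water by volume. Pots may therefore be dry before roots cross and very wet afterwards, and a pooled mean could describe hardly any of them.

Using the photographs, we will assign each pot to one of three classes: no roots in solution, separate roots, or a continuous wet bundle. Percent water will be calculated as 100 × grams lost on drying / pot volume in cubic centimetres. For each date, we will report class frequencies, moisture and shoot weights, together with the gap and pot height.

We expect unconnected pots to dry and bundled pots to be wet, and make no prediction for separate roots. Because the supporting evidence is slight and comes from another crop, we will separate bundles beneath spare pots and compare their drying with undisturbed controls. Differences in shoot weight will be treated as associations, since this design cannot distinguish the effects of wetness from those of peat compaction.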